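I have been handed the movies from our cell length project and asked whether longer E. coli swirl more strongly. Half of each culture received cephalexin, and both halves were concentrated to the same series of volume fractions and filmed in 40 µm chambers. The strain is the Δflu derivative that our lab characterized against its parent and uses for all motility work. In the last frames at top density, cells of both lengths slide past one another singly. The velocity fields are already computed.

Could the drug have changed more than shape? In cells expressing Antigen 43, cephalexin elongation can greatly increase clumping, which might pass for coordinated swimming. But flu encodes that adhesin, and both my samples lack it. The final frames give no sign of another adhesin taking over, so I can analyze these movies as they are.

I will calculate the normalized flow spectra, locate the high-density peak, subtract the dilute value at that wavenumber, and compare these amplitudes at equal volume fraction. I should not assume that longer cells will win.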